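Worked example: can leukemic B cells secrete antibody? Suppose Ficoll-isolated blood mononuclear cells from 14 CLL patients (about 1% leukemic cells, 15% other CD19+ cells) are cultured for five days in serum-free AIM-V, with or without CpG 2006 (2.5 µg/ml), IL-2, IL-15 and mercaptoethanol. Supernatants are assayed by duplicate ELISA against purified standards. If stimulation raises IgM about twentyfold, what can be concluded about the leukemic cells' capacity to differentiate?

The striking detail is the composition of the cultures. In typical untreated CLL, the clone accounts for most blood mononuclear cells. Here it accounts for about 1%, and other B cells outnumber it fifteen to one. An IgM ELISA adds together the output of both populations.

Could those other cells supply the whole rise? CpG 2006 activates normal B cells through TLR9, and together with IL-2 and IL-15 it drives memory cells, including IgM memory cells, to proliferate and become plasmablasts within five days. Per million cells plated, there are roughly 150,000 other B cells and 10,000 leukemic cells. If both secreted equally per starting cell, the clone would contribute about 6% of the IgM. To supply even half, it would need to outproduce the others fifteenfold per cell, and there is no reason to expect that.

The unstimulated wells do not resolve this, because the normal cells respond to the same additions. Duplicate assays and 14 patients make the increase reliable without identifying its source. A twentyfold rise could occur with the leukemic cells doing nothing at all.

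To test the clone, sort it using CD19, CD5, dim CD20 and its restricted light chain, verify purity, and stimulate it alongside sorted normal B cells from the same patient. Then check that the secreted IgM carries the clone's light chain, and that the emerging CD38-bright plasmablasts carry its immunoglobulin rearrangement. Patients with a high leukemic count would make this much easier. Measuring IgM-kappa and IgM-lambda in the existing supernatants is a useful first look, since a normal mixture would point to polyclonal secretion.

The result shows that the cultures contain B cells able to secrete IgM on stimulation, most probably the normal ones. It leaves the leukemic cells' capacity to differentiate undetermined.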